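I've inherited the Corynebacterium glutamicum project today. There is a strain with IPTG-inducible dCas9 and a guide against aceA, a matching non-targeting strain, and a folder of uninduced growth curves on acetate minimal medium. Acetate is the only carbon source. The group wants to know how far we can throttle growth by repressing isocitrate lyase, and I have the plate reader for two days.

My instinct is to mix IPTG into the medium, but these cells need the target enzyme to start growing on acetate at all. Repressing it during lag might hand the culture to whichever cells have the weakest knockdown. Inducing in early exponential growth could give a minimum rate nearly twofold lower, so that will be my main condition. The mechanism is unproven and I can't assume the benefit carries over to this organism, so I'll also induce some wells at inoculation with the same dose.

I mustn't wait too long either, because the lyase already present has to dilute or decay. I need log2(plateau OD / induction OD) above three. I'll take the blank-corrected plateau from the old curves, provided they came from this reader at the same volume, and divide by eight. That is my upper limit for induction. A very stable enzyme could need over six doublings, so I'll act as soon as growth is clear.

Tomorrow I'll wash uninduced exponential precultures of both strains, dilute to OD600 0.1 in acetate medium, and load 180 µL per well at 30°C. I'll read every 15 minutes and watch ln(OD), since lag varies too much to trust the clock. When it rises linearly, I'll add 20 µL of tenfold IPTG, with water for uninduced wells. The run needs at least 24 hours altogether, and I shouldn't worry if the first doubling looks normal.

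For analysis, I'll take slopes of ln(blank-corrected OD) in short sliding windows, because one overall fit or a final OD could hide the effect. I'll compare the post-induction minimum with the earlier rate and with the induced non-targeting strain at matching density, so that running out of acetate doesn't fool me. Glucose rescue wells will distinguish a catabolic block from toxicity. If both schedules do nothing, I'll try stronger dCas9 expression.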